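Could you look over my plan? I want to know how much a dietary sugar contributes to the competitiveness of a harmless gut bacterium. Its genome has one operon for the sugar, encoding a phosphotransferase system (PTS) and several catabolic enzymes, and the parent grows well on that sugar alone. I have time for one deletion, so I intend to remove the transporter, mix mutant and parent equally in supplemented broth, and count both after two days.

Move your deletion to the first pathway-specific enzyme after uptake that has no likely substitute in the genome. PTS transporters overlap in specificity, so another may keep feeding the pathway once yours is gone. Your strains could then tie even though the sugar is valuable.

Verify the block by incubating washed cells for about 72 hours with the sugar as sole carbon source, beside parent and no-carbon controls. Confirm normal growth on glucose and rescue by complementation.

An enzyme mutant may be inhibited by the sugar, plausibly through accumulated sugar phosphate, so measure that separately. For each strain, divide the area under its broth growth curve with sugar by the area without. Allowing for replicate variation, a mutant value above one suggests continued use, and one below indicates inhibition. If it is inhibited, seek a dose that helps the parent and spares the mutant.

Then compete with and without sugar, dividing the final mutant-to-parent ratio by the initial one. Expect about one without sugar. If inhibition remains, report lost nutrition and sensitivity combined.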